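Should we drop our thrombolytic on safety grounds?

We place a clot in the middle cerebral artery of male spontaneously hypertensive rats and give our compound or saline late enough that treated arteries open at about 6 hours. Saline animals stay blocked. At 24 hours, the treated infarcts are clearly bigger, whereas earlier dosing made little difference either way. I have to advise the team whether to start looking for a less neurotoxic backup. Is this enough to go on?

Not yet, because your groups differ in both drug exposure and reflow. Late reopening alone can produce a larger infarct than leaving the artery blocked. With a snare in this strain, expect release at 2 to 4 hours to match permanent occlusion, but allow for roughly 50 percent more at 6 hours. Your neutral early doses therefore don't show that later reflow is harmless.

Here is how I would separate the explanations.

1. Most importantly, get a control that reopens without the drug. In a snare model, run permanent occlusion with vehicle, 6-hour release with vehicle, and 6-hour release with compound. Add shams.

2. Pilot the two vehicle groups first. The evidence for an overshoot is narrow and labs get conflicting results. Clots may also behave differently from snares.

3. Calculate animals per group as 16 × (SD / difference)² + 1, for 80 percent power at two-sided 5 percent. Assume an SD of 40 to 45 mm³ until you have your own. With an SD and target difference both of 40 mm³, you need 17 before exclusions.

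4. See that each released vessel refills. Keep anesthesia and food access alike, and test glucose before release, because fasted rats that eat between operations will run higher. Take all brains 24 hours after occlusion begins.

5. Sum (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Report swelling separately as contralateral divided by ipsilateral hemisphere size. The overshoot can persist despite this correction.

6. Compare the vehicle groups. A larger, more swollen lesion after release, with clean shams, points toward reflow injury. If they match, recheck that the arteries opened.

7. Judge the compound against released vehicle animals. If it is worse, you have a drug-related concern. If they are similar, with a reasonably tight confidence interval, and both exceed permanent occlusion, reflow could explain your finding. A backup opening the artery equally late might then do the same.

Residual edema may contribute at 24 hours, so conclusions about lasting damage need a later endpoint.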